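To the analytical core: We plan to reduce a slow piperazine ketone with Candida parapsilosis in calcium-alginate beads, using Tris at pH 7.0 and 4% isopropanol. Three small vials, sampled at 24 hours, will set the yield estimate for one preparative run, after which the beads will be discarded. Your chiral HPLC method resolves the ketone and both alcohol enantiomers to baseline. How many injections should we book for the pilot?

The usual concern with an amine is that tailing peaks will overlap, but baseline resolution takes care of that.

The count depends more on the fact that your pilot tries only one formulation of the support. A component picked to make a solid stays beside the catalyst throughout, and may affect its activity or the substrate's access to it. When a reaction is slow, any such difference can carry through to the final yield.

In your case, three calcium vials could agree closely and still understate what the yeast can deliver. You would then commit more ketone than necessary, or drop a workable route.

Fresh beads of this yeast gelled with zinc can convert sluggish piperazine ketones considerably further, sometimes by tens of percentage points. Its reductase is a zinc enzyme, which may be why, though permeability could also contribute. Zinc beads fade faster over repeated cycles, but you need only one. Since the evidence comes from a single strain, make zinc your first candidate and run calcium beside it.

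Divide one cell-alginate slurry between chilled 2% w/v baths of the two chlorides. Cure for 12 hours, wash three times with 50 mM Tris at pH 7.5, and load 0.3 g beads per mL with 10 mM ketone. Sample three vials of each at 2, 4, 8 and 24 hours. Please book 24 injections plus standards and blanks, and we will report conversion and enantiomeric excess before you scale up.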